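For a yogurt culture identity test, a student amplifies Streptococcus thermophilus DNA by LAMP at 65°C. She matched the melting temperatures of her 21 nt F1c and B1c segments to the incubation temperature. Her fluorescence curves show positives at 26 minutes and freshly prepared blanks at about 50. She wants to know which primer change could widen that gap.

True signal requires F1c and B1c to fold back onto their own strands. Tethered partners meet readily, so two-strand Tm calculations probably overstate the length needed. Blank signal can come from primers interacting, and surplus bases offer more opportunities. It follows that she should shorten both segments at their 5′ ends, preserving the priming 3′ ends. Very short stems eventually fold poorly, and this reasoning cannot locate the optimum. She should therefore compare pairs near 17, 15, 14 and 12 nt (Tm about 57 down to 40°C), choose the fastest among those with the quietest blanks, and verify sensitivity by dilution.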